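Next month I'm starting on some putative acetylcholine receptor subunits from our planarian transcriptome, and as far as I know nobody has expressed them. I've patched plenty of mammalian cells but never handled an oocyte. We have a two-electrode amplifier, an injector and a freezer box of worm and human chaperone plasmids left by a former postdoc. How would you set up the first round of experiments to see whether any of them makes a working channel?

I'd test each alpha subunit (those with the vicinal cysteines) alone, then in small pools with co-expressed subunits. Clone verified full-length sequences into an oocyte vector and make capped RNA. Try each with and without RIC-3, UNC-50 and UNC-74, sequencing whichever the box holds first.

Buy defolliculated oocytes and practise with water. Inject 50 nl containing about 10 ng per subunit and 2 ng per helper, 15 cells per condition, and keep them at 18 °C, changing the medium daily. Include helper-only cells and human alpha7 with RIC-3 as controls.

On days three to six, clamp at -60 mV in ND96 using 0.5 to 2 MΩ electrodes containing 3 M KCl, and apply 1 mM ACh quickly. Check reversal potentials, since flatworms also have ACh-gated chloride channels. Split positive pools, and retry silent ones with other chaperones.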